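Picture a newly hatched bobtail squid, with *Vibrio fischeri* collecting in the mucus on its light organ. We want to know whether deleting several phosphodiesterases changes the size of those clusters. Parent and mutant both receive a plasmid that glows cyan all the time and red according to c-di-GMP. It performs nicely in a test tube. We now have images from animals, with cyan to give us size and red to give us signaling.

Have we treated the strains equally? They have the same DNA added, but the mutant makes more red protein. In the host, a strongly induced sensor can turn large aggregates into small, loose groups, so your best aggregator may look like your worst. Measuring in cyan cannot help, because the cells really are dispersed. Their red signal is no longer a trustworthy reading of a normal aggregate either.

So make each strain again with only constitutive GFP. Put those into their own squid, match the dose, and image everyone at about three hours. These animals supply all your sizes and counts, zeros included.

Now ask, mutant first, whether the sensor version has the same area, number and compactness as its GFP partner. If so, divide red by cyan after subtracting each background. If not, confirm the culprit with constitutive mCherry and say that you have no reliable in-host level.

We have only limited, qualitative evidence for this effect, and protein burden remains an untested explanation. That is why you check your own sensor.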